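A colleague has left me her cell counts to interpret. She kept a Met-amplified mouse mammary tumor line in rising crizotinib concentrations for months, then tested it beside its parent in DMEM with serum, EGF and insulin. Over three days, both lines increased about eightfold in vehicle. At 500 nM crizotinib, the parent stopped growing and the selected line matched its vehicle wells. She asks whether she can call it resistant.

I would doubt that label if the controls had stalled. Amplified cells can still require HGF, and without it they may offer a drug no growth to block. That would call for supplying HGF from plating and testing with and without it. The requirement isn't seen consistently across labs, so I check the vehicle counts themselves.

Eightfold is log2(8), or three doublings. These cells were proliferating well, and the parent shows that the drug worked. I'll report the selected line as resistant to 500 nM crizotinib in this medium.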